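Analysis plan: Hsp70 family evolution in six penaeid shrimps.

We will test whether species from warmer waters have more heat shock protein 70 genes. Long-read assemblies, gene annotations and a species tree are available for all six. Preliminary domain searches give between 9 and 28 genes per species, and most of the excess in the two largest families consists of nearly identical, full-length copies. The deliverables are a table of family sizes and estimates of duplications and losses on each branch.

Identify the repeated unit around every group of near-identical genes, and compare its copy number with theirs, before entering any as host paralogs. A large endogenous DNA virus carrying one heat shock gene adds an annotation with each insertion. Filters based on introns, reading frames, motifs or read depth will not reliably remove these.

1. **Examine the neighborhoods.** We will compare candidates with available endogenous virus and repeat sequences and align their flanks. Similarity extending through adjacent genes will prompt reconstruction, with no assumption that the loci are haplotypes.

2. **Recover the whole unit.** We will build a consensus from genomic BLASTN matches and extend it stepwise in both directions to the termini, allowing hundreds of kilobases and seeking three supporting loci throughout. Contigs will not be filtered for viral resemblance, which could discard the host-like portions.

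3. **Establish its identity.** Annotation will include spliced genes. Protein and profile searches will target viral polymerase, capsid and envelope genes, since amino acid identity can be under 30%.

4. **Locate the candidates.** We will map the consensus to the assembly, set a cutoff from the observed identities, and intersect matches with Hsp70 coordinates. A threshold of 95% may suit recent insertions.

5. **Compare counts.** Element copy number equals total nonoverlapping matched length divided by consensus length. Half the number of element-host junctions, including those in telomeric repeats, provides a cross-check. Agreement with clade size will not replace locus-by-locus assignment.

6. **Build the table.** All six species will be screened, because viral load in the genome can differ greatly between relatives. Host, virus-borne and unresolved copies will have separate columns. Only host copies, checked for allelism, will enter the duplication, loss and temperature analyses.

Evidence for this kind of inflation is narrow, so we will not presume it here. Copies in ordinary host sequence will be retained, and we will note that old, degraded insertions may resist reconstruction.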